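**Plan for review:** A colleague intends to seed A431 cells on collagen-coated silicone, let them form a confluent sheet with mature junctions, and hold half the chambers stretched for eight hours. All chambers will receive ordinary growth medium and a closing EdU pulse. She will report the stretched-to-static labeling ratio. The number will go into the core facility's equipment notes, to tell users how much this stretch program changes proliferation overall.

**Review:** This design would fall short if she were isolating the junctions' contribution. Stretched A431 sheets can hide a junction-dependent slowing that emerges with focal adhesion kinase (FAK) inhibited. Labs differ on that result, so anyone pursuing it should check vehicle and inhibitor pairs side by side.

Her number, however, describes the overall response, and whatever FAK does during stretch belongs in it. An inhibitor would change the quantity that users need. Even a ratio near one answers her question. She should divide the stretched EdU-positive fraction by the matched static fraction and report it as planned.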